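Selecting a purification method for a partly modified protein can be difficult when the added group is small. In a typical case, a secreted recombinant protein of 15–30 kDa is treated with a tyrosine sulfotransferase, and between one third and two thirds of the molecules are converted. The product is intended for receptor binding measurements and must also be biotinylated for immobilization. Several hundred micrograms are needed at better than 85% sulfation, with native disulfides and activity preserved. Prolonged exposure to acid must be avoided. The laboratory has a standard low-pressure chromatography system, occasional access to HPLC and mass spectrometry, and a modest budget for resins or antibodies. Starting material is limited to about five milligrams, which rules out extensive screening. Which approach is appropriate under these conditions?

I would use anion exchange with a shallow salt gradient, and biotinylate afterwards. Each sulfate adds one negative charge, which is often enough to resolve a protein this size under native conditions. Amine biotinylation removes a variable number of positive charges, so doing it first would obscure that difference.

Desalt the reaction to remove PAPS and PAP, which bind the resin and absorb UV. Use a 1 mL column of fine Q resin, such as Q Sepharose High Performance, in 20 mM buffer at least one pH unit above the pI, typically Tris at pH 8. Run about 100 micrograms each of untreated and treated protein from 0 to 500 mM NaCl, looking for a new, later peak. Then run the bulk over a 150 mM window around that peak, using 30 to 40 column volumes at 0.5 mL/min and collecting 0.5 mL fractions. For a basic protein, use SP resin near pH 7 and expect the sulfated form earlier.

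Check fractions by native PAGE or gentle electrospray intact mass before pooling. Sulfate is readily lost during ionization, particularly in positive-mode MALDI, so mass spectrometry can underestimate purity. Processing 3 mg at one third conversion and 50% recovery would give 500 micrograms and leave a reserve.

Exchange the pool into PBS, add a three- to fivefold molar excess of NHS-PEG4-biotin for 30 to 60 minutes at room temperature, then desalt and confirm receptor binding. Avoid reducing agents throughout. If the protein already has an AviTag, use BirA for uniform labeling.

If the peaks overlap, use your HPLC time for a high-resolution ion exchange column, or repeat the enzyme treatment with fresh PAPS to raise conversion. Anti-sulfotyrosine affinity is the better choice when variable glycan sialylation masks the charge difference, although it costs more and needs a small trial of neutral elution with free sulfotyrosine. Sialidase treatment before ion exchange is cheaper, provided binding does not depend on sialic acid.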